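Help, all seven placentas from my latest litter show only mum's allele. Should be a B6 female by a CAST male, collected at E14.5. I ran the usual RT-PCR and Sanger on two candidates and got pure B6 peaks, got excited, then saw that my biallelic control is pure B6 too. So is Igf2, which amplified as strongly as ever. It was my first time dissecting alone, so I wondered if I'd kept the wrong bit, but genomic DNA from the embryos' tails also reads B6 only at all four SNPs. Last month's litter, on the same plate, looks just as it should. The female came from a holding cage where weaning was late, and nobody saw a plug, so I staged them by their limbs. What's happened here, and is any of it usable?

Almost certainly the father was a B6 male, probably a brother or her own father in the holding cage. Late weaning gave him the opportunity, and without a plug you have no evidence that the CAST male mated.

Your dissection doesn't explain this. Keeping decidua wouldn't remove CAST alleles from the embryos' tails, and strong Igf2, which is paternally expressed, suggests you collected fetal placenta. Last month's litter shows that the assay detects CAST.

Check the pairing date first, because if it was less than about 14 days before collection, she was already pregnant. Also check that the stud is agouti, and genotype an ear clip at your four SNPs alongside known B6, CAST and F1 DNA in case males were swapped.

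Unfortunately, this litter says nothing about imprinting, because the parental alleles are indistinguishable, so both candidates remain open. Relabel the samples as presumed B6, staged by morphology, and use them for expression measurements, primer testing or the B6 side of allele mixing standards.

Next time, use females weaned at three weeks and kept away from males for three weeks before pairing, check plugs each morning, and genotype tails before extracting RNA. Tell the animal facility now, since her cage mates may be pregnant too.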